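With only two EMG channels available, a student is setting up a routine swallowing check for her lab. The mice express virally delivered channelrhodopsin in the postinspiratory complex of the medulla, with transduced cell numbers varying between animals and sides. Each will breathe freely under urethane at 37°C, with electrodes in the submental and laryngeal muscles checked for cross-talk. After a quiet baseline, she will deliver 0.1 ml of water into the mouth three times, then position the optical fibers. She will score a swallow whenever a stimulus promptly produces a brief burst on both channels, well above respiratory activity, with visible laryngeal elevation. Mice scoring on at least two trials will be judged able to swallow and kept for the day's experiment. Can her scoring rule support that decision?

Submental and laryngeal bursts after oral water are a conventional sign of swallowing in anesthetized rodents, and the issue is whether anything in this preparation undermines that meaning. With two channels and no diaphragm recording, she cannot describe the full motor sequence or its coordination with breathing, but deciding whether a mouse can swallow requires neither.

Other activity could imitate the bursts. Cross-talk has been checked, however, and the amplitude requirement excludes ordinary breathing. Jaw or tongue movements could activate the submental channel, and an airway reflex could activate the laryngeal one, but a false pass would need a prompt, brief burst in both, with visible laryngeal elevation, on two of three water trials. That combination is characteristic of swallowing, and the visual observation supplies evidence independent of the electrodes.

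The channelrhodopsin raises a more specific concern. Stimulating the postinspiratory complex can drive upper airway muscles, so a light-evoked burst might be hard to classify with these channels. Here, though, the stimulus is water, and all three trials finish before the fibers are positioned. The opsin is not being driven, so variation in transduced cell numbers does not change the stimulus or the meaning of the response. If an injection had damaged the circuit enough to abolish swallowing, failing that mouse would be the check doing its job.

Urethane depth or an imperfect delivery could cause an occasional miss, but the two-of-three rule allows for one. A volume of 0.1 ml is an ample stimulus for a mouse, and temperature is controlled. An animal that repeatedly fails to respond is reasonably considered unsuitable that day.

Her scoring rule supports the decision to keep a mouse as able to swallow, and she should use it as planned.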